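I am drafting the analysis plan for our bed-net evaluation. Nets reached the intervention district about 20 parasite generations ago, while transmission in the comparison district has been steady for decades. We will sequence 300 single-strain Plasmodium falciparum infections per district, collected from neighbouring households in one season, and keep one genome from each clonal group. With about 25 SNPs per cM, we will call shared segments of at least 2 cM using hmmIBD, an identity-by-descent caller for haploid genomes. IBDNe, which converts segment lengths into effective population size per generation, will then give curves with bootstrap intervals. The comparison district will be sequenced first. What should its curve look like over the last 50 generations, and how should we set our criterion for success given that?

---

Steady transmission suggests a flat curve, but IBDNe does not observe transmission. It takes shared segments, infers how often pairs of genomes have a common ancestor at each time, and reports the inverse as population size, assuming a random sample from one well-mixed population. Anything that adds long segments will read as a small recent population.

Mixed infections could corrupt the calls, but only single-strain infections are used. Marker density looks adequate, with about 50 SNPs in the shortest segment. Drug-resistance sweeps can add sharing, though at particular loci. Clones would add it throughout the genome, but they are removed.

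Removing clones, however, leaves siblings and cousins, and neighbouring households in one season are where these concentrate, because they share short transmission chains. Traced backwards, the sampled lineages stay for a few generations within a small local pool, then spread through human and mosquito movement into the wider population. Long segments therefore measure something like the neighbourhood, while short ones measure the district or beyond. The software will translate that widening area into a change over time.

The comparison curve should thus be higher towards 50 generations ago and fall towards the present, possibly steeply, with no change in transmission. The direction is likely, while the depth and timing depend on unknown dispersal. The fall could easily occupy the last 20 generations and resemble a bed-net effect, though findings are mixed on whether close relatives cause such a fall. Bootstrap intervals will not reveal this, because every resampled chromosome carries the same sampling bias.

Success should therefore not be defined as a decline after net arrival, nor should a falling comparison curve count as a failed control. The statistic should be the ratio of recent to pre-net size, compared between districts sampled over matching household spacing and area. Because local mixing may still differ, the comparison data should calibrate constant-size spatial simulations spanning plausible dispersal rates, with the threshold fixed before intervention sequencing. The nets earn support only if the intervention district's decline exceeds the comparison decline by more than 95% of those simulated differences.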